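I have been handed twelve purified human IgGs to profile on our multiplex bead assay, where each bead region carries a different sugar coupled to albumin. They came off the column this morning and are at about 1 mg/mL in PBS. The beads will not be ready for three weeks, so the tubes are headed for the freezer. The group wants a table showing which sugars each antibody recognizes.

My most important decision comes today. IgG frozen in bare PBS can acquire binding, probably by partly unfolding or aggregating. If only two bead regions light up, I could mistake that for specificity, and analytical size-exclusion chromatography might show nothing wrong.

I will measure concentrations and keep a little of each antibody refrigerated. Our assay buffer already contains bovine serum albumin (BSA), so I will mix 20 µL of 10% BSA into every 180 µL of antibody, giving 1% BSA, and multiply the recorded concentration by 0.9. I will quickly freeze 20 µL portions, hold them at −80 °C and thaw each only once. An IgG against a known protein gets identical purification and storage.

This artifact is known from limited work on a slide array, so I need to locate the vulnerable beads myself. I will compare fresh control IgG with some repeatedly frozen in PBS alone. Regions that gain signal become my damage indicators in every run. Any antibody binding only those stays out of the table until a fresh preparation and an independent assay agree.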